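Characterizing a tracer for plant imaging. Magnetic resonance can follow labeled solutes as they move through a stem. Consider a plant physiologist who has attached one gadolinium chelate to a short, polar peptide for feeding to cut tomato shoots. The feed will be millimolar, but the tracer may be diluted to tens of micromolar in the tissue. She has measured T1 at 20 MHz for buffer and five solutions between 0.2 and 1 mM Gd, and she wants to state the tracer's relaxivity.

Such readings arise because gadolinium speeds the relaxation of nearby water protons, with an efficiency that depends partly on how fast the chelate tumbles. If peptide molecules associate as concentration increases, tumbling slows and each ion becomes more effective, possibly by about twofold. A narrow calibration can nevertheless appear linear, giving a slope that overstates the dilute tracer's relaxivity.

The remedy is to examine each concentration individually. Prepare about eight solutions from 0.02 to 2.5 mM using a Gd-assayed stock, and evaluate r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with times in seconds. Replicate the blank and the weakest solutions, since a baseline error can imitate a trend. Then display r1, with error bars, on a logarithmic concentration axis.

Only a horizontal plot warrants one relaxivity. When the plot ascends, each value needs its concentration, and the dilute plateau describes the unassociated tracer. Lacking a plateau, the lowest reliable value is probably an upper bound.

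Association has been inferred for only a few conjugates, so every new tracer needs testing. Its relaxivity within the stem must be established separately.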